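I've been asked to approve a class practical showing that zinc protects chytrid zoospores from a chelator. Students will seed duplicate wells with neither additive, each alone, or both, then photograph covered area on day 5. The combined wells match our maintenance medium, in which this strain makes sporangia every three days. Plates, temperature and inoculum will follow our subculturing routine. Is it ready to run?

Protection is being judged by growth, which asks more of a cell than staying alive. Whenever a test adds a demand like that, real positives can fail it. With chelated zoospores, metal sometimes preserves life without permitting development, so protected wells look as bare as killed ones until they are moved to plain medium.

For that to mislead the class, the spores given both additives would have to stay arrested through day 5. But that mixture is what we keep the strain in, under these same conditions, and it supports a whole generation in three days. Those spores will have grown well before anyone photographs them.

I'll approve the practical as written. Students can image on day 5 with the additives still present, and calculate protection as the area fraction in combined wells minus that in chelator-only wells.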